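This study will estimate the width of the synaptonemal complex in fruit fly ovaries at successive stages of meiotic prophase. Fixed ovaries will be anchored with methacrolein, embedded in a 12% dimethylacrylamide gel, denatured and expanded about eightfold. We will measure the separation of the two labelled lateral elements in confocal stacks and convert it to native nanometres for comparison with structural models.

The conversion to nanometres assumes that a dense protein assembly swells as much as the gel around it. Centrioles in at least one kind of cultured human cell break that assumption. In this gel with urea/SDS denaturation, their tubulin rings are largest after 7–10 minutes of methacrolein and about a third smaller after three hours. Whether the fly complex behaves similarly is unknown, so we will establish its scale as follows.

1. We will obtain a reference width by super-resolution imaging of unexpanded ovaries, using the same epitope at one defined stage and allowing for label size.

2. We will anchor ovaries in 0.1% (v/v) methacrolein at 37 °C for a timed 8 minutes, as a separate step before gelation. Since tissue might need more time, a parallel batch will receive one hour, with all other handling identical.

3. Both batches will be denatured for 1.5 hours at 85 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 6.8. This brings briefly anchored human centrioles close to native size, whereas urea/SDS leaves them roughly a tenth small.

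4. We will calculate each gel's factor as its expanded width divided by its original width. About 20 face-on stretches of complex per batch will be measured, divided by that factor and compared with the reference.

5. If even the 8-minute batch misses the reference, we will review both denaturation and gel composition, then repeat the calibration.

The stage series will use the one-hour treatment only if it reproduces the reference width. Otherwise, we will use 8 minutes once that preparation has passed.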